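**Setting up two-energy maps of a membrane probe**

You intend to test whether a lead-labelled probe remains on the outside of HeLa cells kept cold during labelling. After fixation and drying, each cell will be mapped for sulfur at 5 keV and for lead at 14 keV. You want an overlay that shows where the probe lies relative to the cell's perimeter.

**Watch for:** A ring of lead just inside the sulfur edge.

**Why it can mislead:** Fixed, dried cells can appear to get smaller during a 5 keV map. When that map comes first, a probe that never left the surface may seem to have entered. Neither overnight desiccation nor marker alignment rules this out.

**First thing to try:** On a cell not yet scanned, acquire lead before sulfur. This produces serviceable maps, without proof that they are more accurate. The later outline may still contract, so treat edge positions as unreliable wherever cell size changes.

**Check locally:** Laboratories' results disagree. Take on-stage pictures before and after equally long scans of spare cells at each energy, and include neighbours that receive no beam.

**Act on the outcome:**
- If all groups keep their size, use either sequence.
- If unscanned cells also contract, allow equilibration on the stage and check again.
- If both scanned groups contract, cut both scan times and check again.
- If contraction is mostly at 5 keV, make that scan shorter and run it last.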